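"No extra peptide was released" is the hasty verdict when a worm's scavenger cells fail to brighten after stimulation. These cells collect fluorescent peptide from many neurons. The stimulated ones may be visibly dimming, their contribution probably obscured by continuous secretion elsewhere and by breakdown of the cargo.

Two enzyme treatments can likewise seem equivalent in Fabry mouse kidney. The stored lipid includes hydroxylated forms that hardly respond, and counting these narrows any gap between treatments. Both measurements bury a changing component under an indifferent one.

**Worked case**

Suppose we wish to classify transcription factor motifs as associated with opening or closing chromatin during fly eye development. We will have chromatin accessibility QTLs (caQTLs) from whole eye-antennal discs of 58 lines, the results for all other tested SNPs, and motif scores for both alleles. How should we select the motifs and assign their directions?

The disc comprises distinguishable populations, and any overall tally will underplay what only one of them does. Regions where a cell-specific factor works are the counterpart of the stimulated neurons or the clearable lipid. Nonfunctional matches and unrelated caQTLs supply the background. A real opener could therefore be classed as inactive.

Select motifs within cell types. Because bulk data do not label these, derive region sets from single-cell ATAC data of the same tissue and stage, which may come from unrelated stocks. In each set, compare motif disruption between its caQTLs and its own non-associated SNPs by Fisher's exact test, correcting across motifs and sets. For each hit, subtract the less accessible allele's score from the more accessible allele's, and sum over that set's caQTLs. Read positive totals as a link to opening, and negative totals to closing.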